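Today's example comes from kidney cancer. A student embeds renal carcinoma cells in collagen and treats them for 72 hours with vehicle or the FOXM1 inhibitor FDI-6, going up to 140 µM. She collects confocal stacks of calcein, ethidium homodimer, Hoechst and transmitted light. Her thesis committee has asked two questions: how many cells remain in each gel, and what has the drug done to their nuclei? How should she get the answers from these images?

Most of you would start with the nuclei. At her top dose, however, she could miss about half the cells that way, because FDI-6 can leave a cell with no visible Hoechst signal. Ethidium may give her no warning. That rough size has a narrow basis, so she must measure it herself.

She should draw her objects from calcein, with no nuclear seeds and no roundness filter, since affected cells may be spindly. She adds dead cells from ethidium, flags bodies appearing only in transmitted light, and records unsplittable clusters as colonies.

Each cell gets one row. Only then does she segment DNA and place the pieces in their cells. Five fragments in one body make one cell with a fragmented nucleus. A body with none keeps its row, with nuclear size missing.

Her committee gets the cell total, the share fragmented, and the share with no detectable nucleus, always shown beside nuclear size. Blinded manual body counts test the totals, and lamin staining after fixation tests whether the unseen nuclei are still there.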